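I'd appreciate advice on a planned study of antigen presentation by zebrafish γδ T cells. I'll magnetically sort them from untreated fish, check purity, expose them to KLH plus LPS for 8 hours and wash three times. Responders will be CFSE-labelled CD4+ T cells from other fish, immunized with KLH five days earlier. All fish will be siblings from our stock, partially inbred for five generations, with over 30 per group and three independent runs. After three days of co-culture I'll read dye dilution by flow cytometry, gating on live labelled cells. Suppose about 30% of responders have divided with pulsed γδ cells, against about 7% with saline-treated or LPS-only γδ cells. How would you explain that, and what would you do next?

The best explanation is that the γδ T cells took up KLH and presented it to primed CD4+ T cells, driving their proliferation. I would next confirm the antigen specificity and test the presentation pathway.

The informative result is the rise from 7% to 30%. LPS-only cells perform no better than saline-treated cells, so LPS activation or carryover alone doesn't explain it. The increase depends on KLH exposure, and three washes should leave little free antigen in the co-culture.

Siblings inbred for five generations can still differ at MHC, so some responders may react to foreign tissue antigens. However, the control γδ cells come from the same stock and carry the same mismatches. That response is therefore already included in the 7%, along with spontaneous division. To produce the extra 23 percentage points, it would have to rise sharply only in the KLH group, and the LPS-only control shows that activating the cells doesn't have that effect. With large groups and three independent runs, a chance imbalance in genotype is also unlikely. Tissue mismatch doesn't change the interpretation.

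For the follow-up, I would pulse γδ cells with an unrelated protein, such as ovalbumin, plus LPS, and separately test KLH-pulsed cells against responders from unimmunized fish. Both should stay near background if this is a KLH-specific recall response. Then block MHC class II, if you have a suitable antibody, alongside an isotype control. Adding chloroquine during the pulse and washing it out before co-culture would test the need for endosomal processing. Both treatments should reduce division towards baseline.

Finally, titrate the number of γδ cells against a conventional presenting population, such as B cells, to gauge their potency. Report the result as the percentage of recovered responders with diluted CFSE, with each run shown beside its own controls.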